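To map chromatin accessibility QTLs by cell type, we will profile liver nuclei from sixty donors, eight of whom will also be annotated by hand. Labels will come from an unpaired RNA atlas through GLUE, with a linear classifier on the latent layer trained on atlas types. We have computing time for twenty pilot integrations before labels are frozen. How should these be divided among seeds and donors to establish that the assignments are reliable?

Every run in this schedule would share one assumption, that fitting the embedding to one dataset's labels benefits the other dataset. It can do the reverse, probably by organizing the space around contrasts that the unlabeled data lack. Repeating the fit measures scatter, and cannot expose a cost common to all the repeats.

Here the atlas supplies the contrasts and the donors' nuclei bear the cost. Twenty runs might agree closely on inferior labels, and you would call them reliable while mixed cell pools diluted your type-specific QTLs.

An RNA classifier generally adds nothing to transfer, and GLUE typically loses accuracy with it, even where both modalities contain the type. Spend the pilot on finding out whether it belongs. Write the loss as the original loss + λ × RNA cross-entropy, and run λ = 0 and three positive weights with the same five seeds each. Read all twenty out with a 30-neighbor classifier fitted to the RNA embedding. Keep the hand annotation blind to these results, and score mean per-type recall over shared types. Choose λ on four annotated donors and evaluate it on the other four. I expect zero to win, and you should freeze the unsupervised labels unless a positive weight beats them by more than the variation among seeds.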